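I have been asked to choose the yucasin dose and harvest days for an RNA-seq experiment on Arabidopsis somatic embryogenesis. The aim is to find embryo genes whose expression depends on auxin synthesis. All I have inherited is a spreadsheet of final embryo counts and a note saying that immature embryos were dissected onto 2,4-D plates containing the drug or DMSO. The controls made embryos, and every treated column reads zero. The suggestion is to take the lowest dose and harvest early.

I should repeat the dose series with one yucasin-free day after dissection before booking any sequencing. Embryos placed straight on this drug can all die, and the spreadsheet records nothing about survival. Its zeros are therefore inconclusive, however well the controls did. If I trust them, I could end up calling the transcripts of dying tissue an auxin response.

I will ask for old plate photographs and look for bleaching and arrest. That is worth checking, since the lethality rests on one laboratory's observation.

For the repeat, everything starts on B5 with 2% sucrose and 4.5 µM 2,4-D. On day 1, I will move all explants to that medium with 0, 50, 100 or 150 µM yucasin, each at 0.1% DMSO, and log survival separately. On day 14 they go to half-strength MS with 1% sucrose and no 2,4-D, for counting on day 21.

I want a dose that lowers yield in living tissue. WOX2 reporter imaging on days 5–9 can then place my harvests around the time identity appears and fades.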